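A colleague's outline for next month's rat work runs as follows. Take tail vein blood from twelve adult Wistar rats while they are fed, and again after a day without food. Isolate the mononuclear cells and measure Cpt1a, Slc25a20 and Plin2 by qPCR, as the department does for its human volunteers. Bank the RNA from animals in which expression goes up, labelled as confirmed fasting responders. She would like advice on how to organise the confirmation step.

I would change the rule for banking. These PPARα targets rise in fasting people's mononuclear cells, but in young male C57BL/6 mice fasted for 24 hours, Plin2 goes down and the other two show no clear increase. The response appears instead as a decrease in the SREBP-1 pathway genes Srebf1, Insig1 and Scd1. That pattern varies between labs and cannot be assumed for rats, so treat the loss of good samples as a risk to check.

Add rat assays for those three genes and run both panels on every pair of samples. Draw fed and fasted blood at the same hour, with recovery time between draws. Establish that the rats fasted from weight loss and higher blood ketones, and make sure the reference genes hold steady. Then assess each gene across all twelve animals.

Should neither panel move, look into animal numbers, feeding before the baseline draw, detection limits and the mix of cells. Keep your original panel if it rises. If only the added genes respond, make their decrease your readout and bank the RNA.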